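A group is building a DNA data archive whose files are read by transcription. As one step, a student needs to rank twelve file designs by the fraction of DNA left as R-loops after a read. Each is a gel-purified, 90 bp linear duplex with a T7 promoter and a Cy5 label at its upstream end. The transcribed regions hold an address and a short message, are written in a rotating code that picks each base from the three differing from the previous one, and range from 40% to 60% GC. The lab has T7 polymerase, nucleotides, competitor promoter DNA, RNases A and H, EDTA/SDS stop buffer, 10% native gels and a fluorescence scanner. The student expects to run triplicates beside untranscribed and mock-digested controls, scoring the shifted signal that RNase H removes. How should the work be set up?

The main risk is that there will be almost nothing to rank. Transcription leaves stable R-loops most readily when the RNA is G-rich, with runs of G to start the hybrid, or when negative supercoiling holds back reannealing of the DNA. A code that never repeats a base cannot produce even GG, whatever the GC content, and a 90 bp linear duplex retains no supercoiling. Once SDS removes the polymerase, the displaced strand is well placed to push out any short hybrid. Purine-rich stretches such as GAGA could still hold, so failure is not certain, but all twelve designs may sit near background.

The planned controls would not explain that outcome. Untranscribed and mock-digested lanes help identify a band that appears, but cannot show whether a blank lane reflects the sequence or a procedure that loses R-loops. Triplicates could then lend false authority to an ordering of noise.

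Other concerns are smaller. A 10% gel should resolve a substantial hybrid on so short a duplex, SDS removes shifts caused by bound polymerase, and free RNA is invisible in the Cy5 channel. Gel purification limits stray single strands. RNase A can attack hybrids at low salt, but the usual digestion in about 0.3 M NaCl largely avoids this.

The work should therefore start with one pilot gel, comparing the three designs with the most purine-rich transcripts against a positive control of the same length, promoter and label, carrying several GGGG runs early in its nontemplate strand. If the designs give RNase H-sensitive shifts clearly above background, the full triplicate comparison can follow. If only the control shifts, the remaining nine need just one pass, with blanks reported as below detection and left unranked. If the control also fails, the assay needs attention before any design is judged.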